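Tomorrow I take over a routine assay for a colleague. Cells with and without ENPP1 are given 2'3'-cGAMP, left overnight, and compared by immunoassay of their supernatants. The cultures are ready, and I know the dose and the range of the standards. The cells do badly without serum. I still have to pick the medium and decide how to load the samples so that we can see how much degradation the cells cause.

I'll wash the cells into medium with 10% charcoal-stripped FBS, since regular FBS degrades cGAMP by itself. Though meant to remove small molecules, stripping can yield serum without that activity. My ENPP1-negative wells should therefore keep most of their dose, and treating them as depleted would send them off the curve. I'll dilute them like time-zero samples, by input concentration over curve midpoint, adding weaker dilutions for ENPP1-positive wells. The evidence covers only one product, so I'll include cell-free wells and look for almost complete overnight recovery.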